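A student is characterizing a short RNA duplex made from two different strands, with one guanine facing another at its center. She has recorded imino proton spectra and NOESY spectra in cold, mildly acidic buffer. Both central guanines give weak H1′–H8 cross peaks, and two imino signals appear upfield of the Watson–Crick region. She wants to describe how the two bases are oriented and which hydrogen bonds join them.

**1. Do these spectra establish two anti guanines with two bonded iminos?**

They do not. A static syn guanine, with H1′ and H8 about 2.5 Å apart, should give roughly ten times the NOE of an anti guanine at 3.7 Å. However, opposed guanines often swap between syn–anti and anti–syn, which can broaden the syn peak until both look anti. An exposed imino can also remain visible in cold acid, so counting peaks does not count bonds. Nor does the upfield position prove that the bases are unpaired, since carbonyl-bonded iminos resonate there too.

**2. Which model should she start from?**

She should draw an exchanging Hoogsteen pair. The anti guanine donates its imino to the syn guanine's O6 and its amino to N7, leaving the syn imino exposed. Broad aromatic and NOESY peaks and extra neighboring iminos would support exchange. With symmetric flanks, the two upfield signals represent the syn and anti states, and both residues contribute to each. Asymmetric flanks may favor one orientation. She should derive no distances from broadened peaks.

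**3. How can she test and build that model?**

She should replace one guanine with N1-methylguanosine, which cannot donate an imino bond but fits the syn position. In an aromatic carbon–proton correlation spectrum, a syn C8 lies roughly 4 ppm downfield of helical anti values. An H1′–H8 NOE approaching the cytosine H5–H6 intensity confirms it, even if C1′ is unshifted.

The syn imino should vanish while all other iminos barely move. Widespread changes would mean that the methyl may have imposed a new structure. This control matters because the trapping evidence comes from a few short duplexes near pH 5.4.

If the checks pass, she should model each orientation separately, allowing the syn residue trans α and γ torsions with a C3′-endo sugar. She should not impose the shortened C1′–C1′ distance of purine–pyrimidine Hoogsteen pairs.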